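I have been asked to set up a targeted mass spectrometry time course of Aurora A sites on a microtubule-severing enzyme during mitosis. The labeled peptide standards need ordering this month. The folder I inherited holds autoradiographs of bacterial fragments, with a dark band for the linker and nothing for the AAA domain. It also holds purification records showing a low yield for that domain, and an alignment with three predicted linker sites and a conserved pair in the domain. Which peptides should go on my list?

The usual approach would be to list the linker sites and forget the blank domain. Its flaw is that it selects for regions that behave well in bacteria. A misfolded AAA fragment could hide sites that would label readily in a smaller piece, and my targeted assay will never see a peptide I leave out. I do not know how often signals vanish this way, so I need to test this domain.

First, I will put the conserved pair on a structural model and choose boundaries around it. I will order a construct of roughly 200 residues and, most importantly, one of roughly 120 contained within it. That means cutting into the fold, in loops where possible, with some sequence left on either side of both sites.

Next, I will note how soluble each one is, without treating a good gel band as proof of folding. Reactions will contain Aurora A and TPX2, with controls using dead kinase, tag alone and no substrate. For each fragment I will calculate signal minus background, divided by moles of substrate.

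Reproducible, kinase-dependent labeling of either piece keeps the region in play. If both are blank, I will trim further or shift the ends, and shelve the region only once short, soluble pieces fail. Even that is provisional, since fragments can lose docking sites. Showing that another kinase labels the old preparation would not validate its negative.

Finally, I will assign positive sites by alanine substitution and look for them in enzyme from mitotic cells, because a truncated domain may offer residues that are normally buried. Claims about function will need alanine and glutamate rescue tests in null cells.

My order will cover conserved sites from every region that labels. A weak AAA site earns its standard however dark the linker band is.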